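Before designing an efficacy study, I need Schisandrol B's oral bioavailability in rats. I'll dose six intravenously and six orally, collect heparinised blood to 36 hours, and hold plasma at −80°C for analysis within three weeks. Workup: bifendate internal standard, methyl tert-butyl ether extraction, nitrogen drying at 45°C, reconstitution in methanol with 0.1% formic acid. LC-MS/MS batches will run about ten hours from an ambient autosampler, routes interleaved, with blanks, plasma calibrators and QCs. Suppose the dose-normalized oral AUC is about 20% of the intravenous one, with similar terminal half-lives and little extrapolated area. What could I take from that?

Your estimate is a ratio, so degradation in the freezer, during drying or in the autosampler matters mainly if it differs between routes. Both sets share a matrix and workup, and interleaving spreads the ten-hour wait evenly. A common fractional loss cancels, even against fresh calibrators, while QCs would expose substantial drift during a run. To turn a true 30% into 20%, oral samples would need to lose a third relative to intravenous ones. That is implausible for a lignan without a readily hydrolysed group, held for three weeks at −80°C.

Clearance must also cancel. Schisandrol B has a methylenedioxy group and can inhibit CYP3A, so very different exposures could produce different clearances. Your similar terminal half-lives don't prove linearity, but they argue against a large difference, and the small extrapolated areas leave little room for missed late exposure.

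You can take absolute oral bioavailability as about 20% for this dose and formulation. For efficacy planning, you would need roughly five times the intravenous dose orally to match parent-drug AUC near the tested range, though peak concentrations will differ. The result doesn't tell you how the missing 80% divides between incomplete absorption and first-pass metabolism.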